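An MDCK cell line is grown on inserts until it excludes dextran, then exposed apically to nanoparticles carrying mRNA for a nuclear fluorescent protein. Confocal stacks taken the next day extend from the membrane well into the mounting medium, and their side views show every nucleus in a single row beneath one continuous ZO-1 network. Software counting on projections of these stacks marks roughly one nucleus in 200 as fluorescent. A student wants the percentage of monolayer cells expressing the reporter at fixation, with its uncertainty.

Counts from a projection arise by adding together everything at every height. Suppose that a fraction f of the cells lies on top of the sheet and is positive at rate q, while cells within the sheet are positive at rate p. The measured fraction is then

m = (1 − f)p + fq.

The quantity wanted is p. When p is tiny, fq can dominate, because unpolarized cells on the surface meet the dose first and may be more susceptible. This can happen in primary cultures, and dextran exclusion says nothing about f. Wherever such cells are present, each positive must be placed in orthogonal views and the two populations counted apart. Unexposed inserts, earlier time points and washes are then needed to judge whether the upper positives began inside the sheet.

In this case, the side views cover the full height and show every nucleus in one row below the junctions. Therefore f is zero in the very fields being counted, and the equation reduces to m = p. The ordinary projection count is right, and the student can proceed as follows.

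1. Set the fluorescence threshold using an untreated insert, so that background is not scored.
2. In fields chosen without regard to the reporter, count the positive nuclei, k, and all nuclei, N.
3. Calculate the percentage as 100k/N.
4. Treat k as approximately Poisson, since positives are rare. Its standard deviation is √k, so the 95% relative counting uncertainty is about 2/√k. Reaching ±20% takes about 100 positives, which means around 20,000 cells at this frequency.
5. Repeat on independent cultures and report their spread, because counting error leaves out biological variation.

The result is the share of monolayer cells expressing the reporter at fixation, just as the student asked, and it needs no correction for cell position.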